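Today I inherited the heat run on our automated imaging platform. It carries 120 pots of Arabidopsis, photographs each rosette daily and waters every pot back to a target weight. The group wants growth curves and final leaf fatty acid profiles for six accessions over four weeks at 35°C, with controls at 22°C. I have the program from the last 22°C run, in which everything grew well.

The usual move would be to copy the program, raise the temperature and let the watering robot compensate. But the robot only replaces water in the soil. In hot air at ordinary humidity, seedlings may lose it faster than their roots can supply it, and I could get flat growth curves from accessions quite capable of growing at 35°C. I need at least 80% relative humidity for all four weeks.

The vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. At 35°C, that gives about 2.2 at 60% and 1.1 at 80%. Controls at 22°C and 60% also come to about 1.1, so those settings pair well.

First I will heat the room and log humidity at rosette height, including at the camera station. Covers would obscure the images, so any shortfall means adding a humidifier and rechecking the temperature. Since 80% is a working minimum with little evidence behind its exact value, I will pilot one tray.

Seedlings will get seven days at 17°C before loading, with continuous light at 120–150 µmol m⁻² s⁻¹. The images will tell me whether new leaves keep appearing. If an accession stalls, I will compare humidities at 35°C before calling it sensitive.

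On day 28 I will cut expanded leaves, since sampling in the first week would miss much of the lipid adjustment. After gas chromatography of the methyl esters, I will calculate the double bond index as Σ(mol% × number of double bonds)/100. Hot-grown Col-0 should come out near 1.5, with less 18:3 and 16:3 than its controls.

Seed will have to come from the cool plants, and every growth curve will be labeled with both humidity and temperature.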